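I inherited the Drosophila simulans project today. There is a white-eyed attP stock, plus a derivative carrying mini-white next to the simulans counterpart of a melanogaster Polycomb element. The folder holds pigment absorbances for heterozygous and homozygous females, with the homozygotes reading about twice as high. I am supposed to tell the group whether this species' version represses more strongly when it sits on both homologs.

My instinct is to say no, since twice the copies gave twice the color. But what would this reporter do without the fragment? In melanogaster, mini-white alone can darken far more than twofold in homozygotes, depending on the site. The evidence for how much is limited, and I can't assume it transfers to simulans. If my baseline were sixfold, this doubling would hide threefold silencing. For now, I can only report the pigment values and call pairing-sensitive silencing undetermined. Paler homozygotes would have given me qualitative evidence, but I don't have that.

So the real job is to make the missing line.

1. I'll put the identical reporter, minus the fragment, into the same attP stock. A random insertion won't serve, because its position would differ.
2. I'll collect females of one age, heterozygous and homozygous for each construct, and extract replicate pools of 30 to 50 heads.
3. I'll divide empty-reporter pigment by test pigment within each zygosity. These repression indices mean repression above 1 and activation below it.
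4. I'll compute (test het / test hom) / (empty het / empty hom), carrying the error from all four means. A score clearly above 1 supports pairing-sensitive silencing, while one near 1 suggests little or none.

The group should see all four means and both indices, since a change in heterozygotes can move the score too. I'll distrust its exact size if any reading approaches the blank.

To claim Polycomb dependence, I'd need both constructs in a suitable mutant background, including transgene homozygotes, with only the test line darkening. Before saying that simulans has lost the activity, I'd need several sites, each with an empty reporter, because a working element can score negative at one location. Even then, I'd be describing an adult eye reporter, and the native locus would remain untested.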